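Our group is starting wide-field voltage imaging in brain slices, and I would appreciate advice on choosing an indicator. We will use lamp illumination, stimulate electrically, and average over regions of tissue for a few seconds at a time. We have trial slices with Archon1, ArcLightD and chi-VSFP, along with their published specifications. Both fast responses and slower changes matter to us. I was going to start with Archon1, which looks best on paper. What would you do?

A tissue average contains light from everything that fluoresces, so its drift belongs to the whole recording. Specifications from single cells under strong lasers cannot rank that drift. With a lamp, Archon1 may be your dimmest and least steady option. Budget for several percent of loss over a few seconds, roughly half that for ArcLightD, and around one percent for chi-VSFP. These are weakly supported starting guesses that may shift with excitation and expression.

Begin by running your exact acquisition in each field without stimulating. On the raw traces, work out 100 × (F_start − F_end) / F_start, and list it beside resting brightness and absolute loss. Put unlabeled tissue through each filter set to see whether background explains the fading, which has not been established.

For evoked signals, take stimulated minus unstimulated fluorescence and divide by the resting level. Treat a spare unstimulated sweep the same way, and doubt any slow change that fails to exceed its residual. Finally, weigh amplitude separately, because Archon1 can give the largest response while drifting by even more.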